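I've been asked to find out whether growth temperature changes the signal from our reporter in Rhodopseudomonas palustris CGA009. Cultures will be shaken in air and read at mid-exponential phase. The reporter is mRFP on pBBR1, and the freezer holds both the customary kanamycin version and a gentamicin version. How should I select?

I'll be growing cells with a costly passenger before measuring it. Any that shed the cost and keep dividing would gain ground and dilute my signal. That requires selection to let them through, though. In this strain kanamycin does so when pBBR1 carries lacZ, or when mRFP sits on RSF1010, probably because it kills slowly and incompletely. Those cultures average under one plasmid per chromosome, which is why gentamicin is the default for new constructs.

But mine is pBBR1 with mRFP, grown aerobically, the very combination in which both markers hold about 15 copies and give similar signal. I'll take the kanamycin version, use 300 µg/mL throughout, and read the cultures as usual, checking copy number by qPCR at my highest and lowest temperatures, since that match is only known at the standard one.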